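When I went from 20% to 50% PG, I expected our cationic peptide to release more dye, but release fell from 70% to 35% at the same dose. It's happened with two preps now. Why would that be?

My best bet is that the extra PG holds the peptide at the surface. Stronger electrostatic attraction increases binding, but can favor a headgroup-bound state over the inserted one that makes pores. I'd consider three causes, in this order:

1. The peptide binds but permeabilizes less efficiently. At 20% PG it may already be almost fully bound, so extra charge gains you little. Try a higher peptide-to-lipid ratio, or more salt with osmolarity matched across the membrane.

2. The vesicles aggregate. Cationic peptides can bridge PG-rich membranes, trapping peptide in clumps and distorting fluorescence. Lower the lipid concentration or include about 2 mol% PEG-lipid.

3. The formulations differ in final lipid concentration. Better recovery at 50% PG would mean less peptide per lipid. Measure phosphate after the dye-removal column, using phosphate-free buffer, and match the concentrations.

Next, run a twofold peptide dilution series on both formulations at 25 to 50 µM measured lipid, mixing rapidly and normalizing each to its own 0.1% Triton control. Follow release for 30 minutes in case it's simply slower, and check DLS or turbidity at 600 nm before and after addition.

If matching lipid closes the gap, it was dosing. Increased size or turbidity points to aggregation or fusion. A shifted curve without either supports surface trapping. If you mainly need strong release, stay near 20% PG.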